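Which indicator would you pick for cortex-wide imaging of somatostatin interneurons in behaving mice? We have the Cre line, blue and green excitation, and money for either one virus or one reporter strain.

I'd pick GCaMP6s, by crossing your Cre line to Ai162. It gives strong, consistent expression across cortex, which matters because somatostatin cells are sparse. Avoid the dimmer Ai95.

1. Choose Cre-dependent jGCaMP8s in AAV-PHP.eB instead if you need faster kinetics or can't wait for breeding. Inject roughly 3 × 10^11 genomes retro-orbitally and wait four weeks. Expression varies more between mice, and you need a permissive background such as C57BL/6J.
2. Choose jRGECO1a only if you need blue light for something else, since its signals are generally weaker.

Excite with blue and interleave green reflectance frames for hemodynamic correction, if your emission filter passes them, because blood artifacts can rival this small signal. Check expression histologically in the first litter, as Sst-Cre also labels some other cells.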